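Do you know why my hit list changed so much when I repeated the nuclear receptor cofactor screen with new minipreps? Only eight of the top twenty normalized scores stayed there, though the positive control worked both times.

My best bet is that the new minipreps changed how much of each protein was made. Preps vary in true DNA concentration, supercoiling and endotoxin, and a cotransfected normalizer won't correct for an individual plasmid expressing poorly. A strong positive control can saturate and miss all of this.

Plot the two runs against each other on log scales, separately for the raw reporter and the normalizer.

- If particular constructs shift with all their partners, suspect the preps. Check them on a gel, quantify with a fluorescent dye and remake outliers with a transfection-grade kit. Sequence any that went dead.
- If the runs correlate but ranks shuffle near the cutoff, it's ordinary noise among similar scores. Average three independent transfections and call hits by effect size.
- If the reporter repeats but the ratios don't, low normalizer readings are inflating scores. Exclude wells near background.
- If receptor-only activity changed, check the ligand and serum. Use fresh ligand and one lot of charcoal-stripped serum.

The quickest test is to run old and new preps side by side in triplicate for six changed hits and two stable ones, including both receptor preps. If differences follow the tube, it's the DNA. Otherwise, or if the old DNA is gone, retest all 32 candidates on three days. The eight repeaters are your best leads meanwhile.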